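A pull-down is meant to reveal which proteins bind each other. During hours on beads in cell extract, however, a shortened protein can be destroyed, possibly by the cell's protein-shredding proteasome, and so pass for a poor binder.

Assays of cattle neutrophils are meant to measure immune function. These white cells begin dying within hours of collection, even when refrigerated, so blood held all day makes the animal's defences look weak. Both samples keep changing before they are read.

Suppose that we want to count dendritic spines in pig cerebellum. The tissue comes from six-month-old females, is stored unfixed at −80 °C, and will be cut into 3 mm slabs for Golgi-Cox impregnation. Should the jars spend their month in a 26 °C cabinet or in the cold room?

Here too, unstabilised material must wait, and whatever breaks down meanwhile goes uncounted. Impregnation is the wait, and spines are the perishable target, so warmth would probably make these neurons look bare.

Choose the cold. Unfixed, thawed human brain digests itself during warm impregnation, showing about a quarter as many neurons as near 0 °C. Unlike a blood assay, staining cannot be hurried, so keep the jars in ice water, in darkness, for 30 days, accepting somewhat shorter visible dendrites. The benefit in pig is unconfirmed, so first compare adjacent warm and iced slabs for neurons and spines.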